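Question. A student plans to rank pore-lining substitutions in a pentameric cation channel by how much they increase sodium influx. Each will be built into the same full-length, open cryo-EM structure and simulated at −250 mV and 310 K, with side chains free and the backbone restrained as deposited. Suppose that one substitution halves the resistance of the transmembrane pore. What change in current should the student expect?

Model answer. The design alters one segment of a pathway while holding the others rigid. Resistances in series add, so improving one achieves little if another dominates.

Sodium may reach this pore mainly through lateral windows in the extracellular domain. If these are too compact in the structure, the restraints keep them so. Inward current could then be severalfold too low in every variant, and the substitution would give far less than a doubling. A useful mutation might be discarded.

An open pore can have constricted entrances, so the protein should be relaxed before screening. The student should run about four 1 µs simulations without voltage or backbone restraints, with the agonist weakly held. After RMSDs and window radii plateau, at least two representative, hydrated-pore snapshots should be chosen without reference to current. Each variant should then be built into both, restrained to that snapshot at 5 kcal/mol/Å², and compared with wild type in the same frame.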